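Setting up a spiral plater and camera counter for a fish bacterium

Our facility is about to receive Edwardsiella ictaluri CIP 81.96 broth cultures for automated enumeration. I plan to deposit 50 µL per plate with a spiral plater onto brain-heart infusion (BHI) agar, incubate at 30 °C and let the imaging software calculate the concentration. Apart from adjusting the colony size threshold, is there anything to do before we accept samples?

Test the agar before you tune the software. When spotted on plain BHI agar, this very strain grows as patches, and putting bovine liver catalase in the agar gives countable colonies. Spiral deposition distributes cells differently, so it remains to be seen whether your plates will be affected. If they are, the camera could score a patch as one colony or several and still report a believable concentration.

1. Autoclave one batch of BHI agar, cool it to 45–50 °C and divide it.
2. Mix fresh, filter-sterilized catalase into one portion at 100 U/mL, which is 4 mg per 100 mL for a 2,500 U/mg powder.
3. Pour both promptly and give them the same drying time.
4. Run a single dilution series through the plater onto both media.
5. Inspect them by eye as well as by camera, after overnight growth and at 48 hours.

If both show separate colonies in equal numbers, use plain agar and repeat the comparison when lots or sample types change. If only the plain plates are patchy, or they carry fewer colonies, make catalase agar your standard and set the threshold on that.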